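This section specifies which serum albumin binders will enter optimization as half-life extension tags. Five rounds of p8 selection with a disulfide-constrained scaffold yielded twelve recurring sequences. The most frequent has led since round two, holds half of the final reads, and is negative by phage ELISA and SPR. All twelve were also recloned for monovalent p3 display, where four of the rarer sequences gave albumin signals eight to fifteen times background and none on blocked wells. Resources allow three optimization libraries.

The libraries will be built directly on p3 from three of the four positive clones, chosen by SPR of the folded peptides because similar ELISA signals can conceal very different affinities. The most frequent sequence will be archived. Dropping such a sequence is risky when every hit is very weak, since avidity on p8 can then sustain a valuable parent below the assays' detection limits. Here, four clones give specific signals with monovalent display. Usable parents are therefore in hand, and no extra p8 work on an unconfirmed candidate is planned.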